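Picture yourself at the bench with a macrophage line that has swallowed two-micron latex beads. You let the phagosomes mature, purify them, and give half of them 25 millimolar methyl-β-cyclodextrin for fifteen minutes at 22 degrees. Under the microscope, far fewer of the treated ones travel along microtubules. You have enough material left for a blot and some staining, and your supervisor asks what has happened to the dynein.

You might answer that Rab7 recruits dynein, so the two must leave together. But recruiting a motor and keeping it are different jobs. Expect roughly half the Rab7 to go, and half the flotillin too, while dynein stays put. Now divide dynein by Rab7. What is one over a half? You have just reported a doubling without adding a single molecule.

Let the beads do your counting. Read optical density at 600 nanometers against known bead concentrations, load equal numbers, and compare each protein with its own control, avoiding saturated bands.

Then ask where the dynein sits. Working blind, trace its confocal signal around twenty or more phagosomes per group. The mean tells you how much there is, and the standard deviation tells you how clumped it is. You should see patches smoothing out at the same average brightness.

So transport can fail with a full set of motors, although this treatment alone cannot say whether scattering or Rab7 loss is to blame. Labs haven't all seen the same thing, so test retention before you rely on it.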